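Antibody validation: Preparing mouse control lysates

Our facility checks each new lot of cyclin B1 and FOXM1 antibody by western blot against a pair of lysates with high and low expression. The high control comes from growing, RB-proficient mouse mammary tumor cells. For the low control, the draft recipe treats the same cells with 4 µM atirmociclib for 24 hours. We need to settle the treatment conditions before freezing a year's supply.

The 4 µM dose stands out, because it is thousands of times the drug's Ki for CDK4 and more than ten times its Ki for CDK1 or CDK2. An excess would seem to guarantee faint bands. However, a low control needs cells in G1, and this dose may hold some in G2/M, where both antigens are abundant. A good antibody could then appear nonspecific.

1. **Record the inhibition constants across the CDK family from one platform.** The weaker targets set the upper limit on dose. Approximate human values are 1 nM for CDK4, 25 nM for CDK6 and CDK9, and 200–300 nM for CDK2 and CDK1.

2. **Estimate which enzymes the recipe reaches.** Use IC50 = Ki × (1 + [ATP]/Km). Serum binding and species differences make this approximate, but a few micromolar cannot be assumed selective.

3. **Titrate before making the batch, expecting the faintest bands at an intermediate dose.** Blot replicate twofold dilutions from 4 µM to about 30 nM. Either protein may partly recover at the top, generally without reaching the untreated level. Find each minimum directly, because a monotonic fit would hide it. This step largely decides the quality of the control.

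4. **Check DNA content, phospho-RB and growth in sister dishes.** You want G1 accumulation with reduced RB phosphorylation. Darker bands with increased G2/M and continued arrest point to other targets. Resumed growth points to escape or inadequate exposure.

5. **Treat RB-deficient mouse cells, and try a more selective inhibitor on the production line.** Strong effects without RB, or a rebound that the comparator lacks, argue against CDK4 acting alone. These checks matter because the off-target account rests on correlation and no particular kinase has been established.

6. **Freeze lysate made at the lowest dose that gives clean G1 arrest and faint bands.** Repeat the titration if the line or treatment time changes, since the minimum can move.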